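Matching seawater RNA to a reference database is meant to reveal how each plankton species feeds. An apparent seasonal switch can vanish with another database, probably because gaps in the reference resemble silent genes. Resampling the reads gives no warning.

Chemists classify rings in excited molecules by calculated magnetic shielding. One common method makes small fused-ring triplets look more antiaromatic than a fuller treatment does, for unestablished reasons, even with good diagnostics. Both labels pass internal checks while depending on the tool.

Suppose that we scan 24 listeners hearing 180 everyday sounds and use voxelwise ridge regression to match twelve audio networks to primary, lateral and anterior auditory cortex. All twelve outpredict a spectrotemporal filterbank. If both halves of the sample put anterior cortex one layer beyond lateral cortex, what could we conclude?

Both halves share a metric, just as the reads share a database and the diagnostics share a calculation. Regression can disregard features that the brain lacks, but representational similarity analysis (RSA) cannot. Best layers can replicate almost perfectly and still change substantially between the two, so announcing an extra processing stage would be premature. Neither metric is established as the better reference. Proceed as follows.

1. Assign layers by both regression and RSA.
2. Convert them to relative depth, (index − 1)/(number of layers − 1), and average across listeners.
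3. Correlate depths between metrics, and between listener halves within each metric. If only the latter correlations are high, the metric matters.
4. Test regional differences under each metric, with paired signed-rank tests across networks.
5. Report what survives both, even if that is only that non-primary cortex lies deeper than primary.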